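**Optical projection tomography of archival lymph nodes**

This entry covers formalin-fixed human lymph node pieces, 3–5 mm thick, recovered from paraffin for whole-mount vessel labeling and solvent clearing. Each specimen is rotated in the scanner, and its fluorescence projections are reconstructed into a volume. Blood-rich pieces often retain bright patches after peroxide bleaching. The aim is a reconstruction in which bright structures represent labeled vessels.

Copper suppresses pigment fluorescence for weeks, but in cleared blocks it can also suppress any label already bound.

1. After bleaching and washing, incubate in 10 mM copper sulfate, 50 mM ammonium acetate, pH 5, for three hours in darkness to quench residual pigment.
2. Remove free copper with PBS for one hour, another hour, and overnight.
3. Only then add antibodies, because the stain-first order used for slides sacrifices signal here.
4. Because laboratories report inconsistent outcomes, scan matched pieces with and without copper identically, including no-primary controls. Require dimmer pigment and preserved background-subtracted signal from rim to core.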